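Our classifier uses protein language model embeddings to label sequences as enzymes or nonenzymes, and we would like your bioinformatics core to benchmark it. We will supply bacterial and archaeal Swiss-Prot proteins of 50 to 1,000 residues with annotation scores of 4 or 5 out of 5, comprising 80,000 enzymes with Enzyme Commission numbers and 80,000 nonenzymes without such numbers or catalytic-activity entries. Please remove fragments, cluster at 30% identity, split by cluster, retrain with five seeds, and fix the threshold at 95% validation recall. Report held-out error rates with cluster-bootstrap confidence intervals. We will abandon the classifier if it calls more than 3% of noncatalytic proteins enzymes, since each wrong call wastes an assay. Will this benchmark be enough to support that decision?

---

Close relatives shared between training and test sets would flatter the classifier, but splitting by clusters at 30% identity removes most of that leakage. Remote homologs will remain, as they would in real use. Precision also looks adequate. Even if the held-out negatives amounted to only 2,000 independent observations, a 3% rate would have a 95% interval of roughly 0.75 percentage points either way, leaving only borderline results unresolved.

The two classes, however, rest on different kinds of evidence. An enzyme is labeled by the presence of an annotation, while a nonenzyme is labeled by its absence. High annotation scores reduce the number of poorly described proteins, but they measure how richly an entry is annotated and do not establish that catalysis was excluded. Some helicases, nucleases and GTPases have their activity recorded only in free text or ontology terms, and other proteins have activities that are still undiscovered.

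A small amount of such contamination matters against a 3% limit. If hidden enzymes are recognized at about the 95% recall rate, each 1% of them among the negatives adds nearly one point to the apparent error. For illustration, a classifier with a true false-positive rate of 1.5%, tested on negatives containing 2% enzymes, would score about 3.4% and be abandoned because of its correct calls. Training on the same imperfect labels might soften this effect, but cannot be relied on to do so in unseen families. Seeds and bootstrap intervals would not expose it, since they all reuse those labels.

The benchmark alone is therefore not enough to justify abandonment. The direction of this bias is fairly certain, although its size is unknown. Run it as specified and accept a result clearly below 3% for comparable proteins. Otherwise, have curators review a few hundred randomly chosen apparent false positives for independent evidence of catalysis, mixed with other negatives to conceal the predictions, and apply the 3% rule to the corrected rate.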